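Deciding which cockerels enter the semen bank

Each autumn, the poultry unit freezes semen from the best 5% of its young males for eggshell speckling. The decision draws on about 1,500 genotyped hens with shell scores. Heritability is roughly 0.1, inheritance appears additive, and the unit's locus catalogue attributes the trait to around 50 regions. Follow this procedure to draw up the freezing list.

1. Check the locus count first, because additional QTL lower random forest accuracy while leaving GBLUP almost unchanged.
2. Near 50, try a forest alongside GBLUP. Trees can single out large loci, which GBLUP's common marker variance cannot. Our small reference and weak heritability favour the forest, even under additivity.
3. Simulate our flock with 50, 100 and 5,000 QTL, since the crossover is uncertain.
4. Tune on one replicate and compare offspring accuracy on 20 others, so tuning cannot flatter the result.
5. Bank the males ranked highest by the winner under plausible counts.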